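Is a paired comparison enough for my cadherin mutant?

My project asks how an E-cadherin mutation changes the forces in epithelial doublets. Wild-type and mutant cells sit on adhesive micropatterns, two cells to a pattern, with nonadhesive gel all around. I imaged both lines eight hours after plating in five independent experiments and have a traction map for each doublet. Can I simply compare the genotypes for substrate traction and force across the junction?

Yes, compare them directly, paired by experiment.

Adhesion mutants need a larger design when the question concerns growing sheets. There, wild-type traction can decline steeply between about 80% coverage and closure while a mutant stays level, so which line pulls harder depends on when you look. Both lines then have to be measured in both states. Your patterns confine exactly two cells, which means there is no sheet closure to shift the baseline. Doublets are also what you want to understand.

For each doublet, calculate root mean square traction over its footprint, keeping reconstruction settings constant. To obtain junctional force, integrate the traction vectors under one cell. The force from its partner balances that sum. Check that the two cells give approximately equal and opposite values.

Average each measure within gels and then within experiments. Take ln(mutant/wild type) for each of the five experiments, and report the mean and its confidence interval. Keep the two force measures separate, since one can change without the other, and word your conclusion in terms of doublets.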